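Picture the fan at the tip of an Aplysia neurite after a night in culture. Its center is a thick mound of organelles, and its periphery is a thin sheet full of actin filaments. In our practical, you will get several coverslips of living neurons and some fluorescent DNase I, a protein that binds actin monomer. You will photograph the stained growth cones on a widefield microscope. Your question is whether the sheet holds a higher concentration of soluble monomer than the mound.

Each pixel adds up bound probe through the depth of the cell, so brightness mostly follows thickness. Inject fixable 10 kD fluorescent dextran before fixation, and divide the stain by that volume signal.

But is everything you stained soluble? In cultured Aplysia growth cones, live detergent extraction removes most peripheral staining and leaves a larger fraction in the center. You might have predicted the reverse, since DNase I also binds filament pointed ends. The ratio shows peripheral enrichment in these cones, and the residual is in the wrong place to explain it.

Measure yours. Fix one coverslip, then permeabilize it. Extract its sister alive for 3–5 minutes with 1% Triton X-100 in cytoskeleton-stabilizing buffer at roughly 1000 mOsm, then wash and fix. Stain both with 5 µg/mL DNase I, image identically and subtract background. Region by region, divide mean extracted signal by mean fixed-first signal.

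Small or equal fractions let you keep the plain ratio. Otherwise, report them beside it. The residual could reflect mitochondrial binding or trapped monomer, so subtract nothing yet, and repeat with longer extraction and a detergent-resistant mitochondrial marker.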